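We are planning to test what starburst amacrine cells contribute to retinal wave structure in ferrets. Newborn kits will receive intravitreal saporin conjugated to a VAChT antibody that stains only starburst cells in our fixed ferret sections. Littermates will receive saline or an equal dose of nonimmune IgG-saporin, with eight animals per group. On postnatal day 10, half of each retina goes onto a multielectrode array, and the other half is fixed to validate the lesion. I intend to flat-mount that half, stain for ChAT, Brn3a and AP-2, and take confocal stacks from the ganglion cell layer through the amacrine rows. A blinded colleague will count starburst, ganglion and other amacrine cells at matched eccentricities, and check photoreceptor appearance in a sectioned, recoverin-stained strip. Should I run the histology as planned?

Your histology has to show both that starburst cells were lost and that other cells were spared. ChAT serves the first purpose well, since it is a different protein from the toxin's target and your stacks include both starburst layers. Blinded counts at matched eccentricities deal with the density gradient, and nonimmune IgG-saporin reveals damage from untargeted uptake. That control cannot reveal killing directed by the VAChT antibody itself.

Which cells could bind that antibody on the day of injection? Your sections show its specificity in fixed tissue at whatever age they were taken, and you haven't said that they came from newborns. The toxin meets a very immature retina, where neurons can briefly express transmitter machinery that they later lose. Horizontal cells deserve particular attention because they are born early, are close developmental relatives of amacrine cells, and can show transient cholinergic features in developing mammals. A short period of uptake could be enough for saporin to kill them.

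Your counts would catch a substantial loss of ganglion or other amacrine cells, and recoverin would reveal gross photoreceptor damage. Horizontal cells, however, lie beyond the end of your stacks and would be unstained in the strip. They could be largely gone while every planned measurement suggested a selective lesion. You would then assign any change in the waves to starburst loss in a retina missing two cell classes. Starburst loss would remain the likelier cause, since waves at this age depend on acetylcholine, but your claim of selectivity would be wrong.

I can't say that this will happen, and the horizontal cells may well be intact. Still, looking requires only one more antibody and some imaging of tissue you will already have.

I would extend the histology before running it. Add calbindin, carry the stacks out to the developing outer plexiform layer, and have your colleague count horizontal cells in all three groups, identifying them by depth and shape as well as staining. The rest of the plan can stay as it is.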